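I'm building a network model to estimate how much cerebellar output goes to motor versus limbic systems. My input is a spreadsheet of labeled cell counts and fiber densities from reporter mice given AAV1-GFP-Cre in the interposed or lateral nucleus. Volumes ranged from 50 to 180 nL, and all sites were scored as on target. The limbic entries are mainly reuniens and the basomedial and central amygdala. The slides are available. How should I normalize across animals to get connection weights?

Your limbic weights may partly measure parabrachial output, and normalization cannot remove that. Virus from an on-target injection can infect parabrachial neurons, apparently by following the superior cerebellar peduncle. They innervate the very regions you list, which would inflate the limbic share.

Return to the slides and grade infection throughout each ipsilateral parabrachial nucleus, external lateral subdivision included. Use GFP at matched settings, taking the injection core as a rough reference for direct infection and ventrolateral thalamus for weak transsynaptic signal. Remove animals with considerable infection or pronounced parabrachial pathway labeling.

For those left, plot each limbic measure against infection grade and volume. An upward trend raises suspicion, although a flat one cannot clear a leak common to all animals. There is no tested cutoff, so show how your exclusions affect the model.

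Then divide each region's count by that animal's total across established targets, handling fibers separately. Leave parabrachial targets lacking established input from the injected nucleus out of the main model, and mark them as unknown until independent tracing supports them.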